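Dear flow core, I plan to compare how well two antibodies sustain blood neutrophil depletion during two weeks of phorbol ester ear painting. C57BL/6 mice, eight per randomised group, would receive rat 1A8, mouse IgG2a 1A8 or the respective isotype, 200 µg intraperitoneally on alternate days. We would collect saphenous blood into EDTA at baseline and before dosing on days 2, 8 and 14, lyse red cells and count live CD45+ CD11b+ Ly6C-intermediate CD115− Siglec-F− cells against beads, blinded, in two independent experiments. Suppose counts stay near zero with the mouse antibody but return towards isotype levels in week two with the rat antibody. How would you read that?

Near-zero counts make me ask first whether the neutrophils are gone or merely invisible. Injected 1A8 occupies Ly6G and can block its detection, but your gate does not use Ly6G. Coated neutrophils should still appear as CD11b-positive, Ly6C-intermediate cells, while CD115 and Siglec-F exclude monocytes and eosinophils. Masking therefore does not explain the difference.

Next I wonder whether that gate holds in inflamed mice. Phorbol ester and depletion both encourage release of immature neutrophils, but those reaching the blood generally retain CD11b and Ly6C, so they should be counted. Monocytes can lose CD115 during handling and stray into the gate, yet I see little reason for that to happen only with the rat antibody in week two. Near-zero counts in the mouse antibody group also suggest little contamination. Beads avoid the distortions of percentages, and each isotype group tracks the effects of painting and repeated injection.

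The pattern itself makes biological sense. Mice can raise antibodies against rat IgG in roughly a week, speeding its clearance, while a mouse antibody should be less immunogenic. Mouse IgG2a also engages activating mouse Fc receptors well and may cope better with increased marrow output. Your design does not separate these explanations, but it need not do so to compare performance. Sampling before dosing could miss a brief fall after each rat antibody injection, although recovery between doses is itself a failure of sustained depletion. Neutrophils might persist in the ear or marrow, but your question concerns blood.

I would go ahead as planned and read the result as mouse IgG2a 1A8 sustaining blood neutrophil depletion better than rat 1A8 under this regimen, at the times sampled. I am fairly confident that the risk of a staining artefact is low, with an anti-rat response being a likely but untested explanation for the rebound.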